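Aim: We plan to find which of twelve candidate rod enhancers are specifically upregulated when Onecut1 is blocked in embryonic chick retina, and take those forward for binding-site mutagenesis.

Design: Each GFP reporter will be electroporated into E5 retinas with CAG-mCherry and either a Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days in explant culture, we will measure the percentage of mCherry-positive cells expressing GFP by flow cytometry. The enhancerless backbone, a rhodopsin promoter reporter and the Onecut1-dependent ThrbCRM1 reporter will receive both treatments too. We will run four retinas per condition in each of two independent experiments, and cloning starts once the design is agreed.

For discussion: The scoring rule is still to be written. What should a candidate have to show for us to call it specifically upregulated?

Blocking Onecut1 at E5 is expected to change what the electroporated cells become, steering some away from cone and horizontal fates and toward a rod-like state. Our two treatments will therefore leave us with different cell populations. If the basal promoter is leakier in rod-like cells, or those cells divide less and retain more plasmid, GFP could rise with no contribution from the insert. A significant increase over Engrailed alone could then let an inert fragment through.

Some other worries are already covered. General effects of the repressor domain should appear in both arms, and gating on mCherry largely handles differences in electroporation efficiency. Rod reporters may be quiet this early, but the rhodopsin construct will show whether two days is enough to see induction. The backbone will expose any gross leak, and a fall in ThrbCRM1 will show that the block worked. But what would an ordinary enhancer, with no connection to rods, do under the fusion? If the cells differentiate sooner or keep more plasmid, almost any active enhancer could gain positive cells. A nearly silent backbone might stay under the gate throughout, and direct repression of ThrbCRM1 would hide the gain there. We could end up mutating enhancers that merely share a general rise.

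We should therefore add enhancers from unrelated retinal cell types, such as bipolar cells, to the cloning list and give them both treatments in the same backbone. They need to be detectably active at harvest and have no known dependence on Onecut1.

For every reporter, we divide the mean positive percentage with the fusion by that with Engrailed alone. A candidate counts as specifically upregulated when it rises significantly and this fold change clearly exceeds those of the unrelated enhancers in both experiments. Only those candidates go forward to mutagenesis.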